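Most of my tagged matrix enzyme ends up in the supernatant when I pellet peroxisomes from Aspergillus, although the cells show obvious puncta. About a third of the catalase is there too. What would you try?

My best bet is that the enzyme leaks out during preparation. Fungal peroxisomes are fragile, and matrix proteins escape unequally, so catalase can understate the loss. A third soluble is unremarkable, particularly as Aspergillus also has non-peroxisomal catalases.

I'd consider these causes, in order:

1. The organelles are leaking. Make protoplasts from young mycelium and break them with a few Dounce strokes in ice-cold 0.6 to 1 M sorbitol, 5 mM MES at pH 6 and 1 mM EDTA, with protease inhibitors. Clear at 1,000 g for 10 minutes, then spin at 20,000 g for 30 minutes. Avoid freezing and pellet washes.
2. Import is incomplete. Bright puncta can hide a dilute cytosolic pool containing most of the protein. Lower expression, and make sure the tag isn't masking the targeting signal, since a PTS1 must be at the extreme C terminus.
3. The tag is being clipped off. If you're measuring fluorescence, check by western that the soluble material is full length.

To distinguish the first two quickly, compare gentle and harsh lysis of one batch, loading equal proportions of pellet and supernatant. A soluble share that rises with rough handling indicates leakage. Also compare cytosolic fluorescence in live hyphae against an untagged strain.

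If it stays ambiguous, titrate digitonin on protoplasts. A truly cytosolic pool will emerge alongside a cytosolic marker such as GAPDH.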